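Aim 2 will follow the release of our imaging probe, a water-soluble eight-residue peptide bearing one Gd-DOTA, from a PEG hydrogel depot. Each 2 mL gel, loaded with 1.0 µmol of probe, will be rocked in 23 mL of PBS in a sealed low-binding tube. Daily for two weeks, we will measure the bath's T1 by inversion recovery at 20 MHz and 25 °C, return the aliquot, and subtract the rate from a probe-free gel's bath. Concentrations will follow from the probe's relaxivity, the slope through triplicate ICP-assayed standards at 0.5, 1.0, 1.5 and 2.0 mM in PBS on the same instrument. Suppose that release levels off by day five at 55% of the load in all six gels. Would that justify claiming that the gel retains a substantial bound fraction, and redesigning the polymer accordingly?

Complete equilibration would put 23/25, or 92%, of the probe in the bath, so the gel's own water explains only a small part of your shortfall. Slow diffusion fits poorly with a plateau lasting nine more days. Sealed, low-binding tubes and returned aliquots make physical losses unlikely, and Gd-DOTA should stay intact in PBS for two weeks.

Is the signal too small? Your bath would hold 0.040 mM at equilibrium. Assuming a typical relaxivity of 5 per mM per second, that adds 0.20 per second to the rate, against 0.12 for the reported plateau. Inversion recovery at controlled temperature should resolve that easily, and your blank accounts for leached polymer.

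The conversion to concentration is less secure. Your standards span 0.5 to 2.0 mM, between 12 and 50 times the equilibrium bath concentration. Extrapolating is safe for a simple chelate that stays monomeric, but a peptide can self-associate at millimolar concentrations while remaining perfectly soluble. Association slows tumbling, which raises relaxivity at 20 MHz. If your standards contain assemblies that fall apart in the bath, their slope will make you underestimate release. A relaxivity about 1.7 times the monomer's would turn 92% into 55%, and that is physically plausible.

ICP on the standards confirms their gadolinium content but says nothing about tumbling. Even a straight calibration line could arise if association sets in below the lowest standard, and all six gels would agree because they share that calibration. I don't know that your peptide associates, and real binding remains possible, but this design cannot tell the two apart.

So I am confident that the plateau alone would not justify the claim. Before redesigning anything, measure gadolinium by ICP in the final baths and digested gels. About 0.08 µmol left per gel would mean free equilibration, whereas about 0.45 µmol, with the remainder recovered in the bath, would establish retention and give you grounds to change the polymer.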